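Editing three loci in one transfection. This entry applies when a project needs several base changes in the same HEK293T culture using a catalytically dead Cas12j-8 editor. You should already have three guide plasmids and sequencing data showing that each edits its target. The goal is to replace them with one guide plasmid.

1. Choose the activity-enhanced editor, because wild-type versions edit poorly.

2. Clone three repeat-spacer pairs between U6 and the terminator, omitting tRNAs and ribozymes. This is the key choice. Losing RuvC prevents processing in vitro, but in these cells bare arrays still roughly equal single guides, and a 3′ HDV ribozyme is not essential.

3. Size the order as 3 × (repeat + spacer) + about seven bases + cloning ends. The seven allow for starting and stopping transcription.

4. Include single guides and their mixture as controls, with equal editor and total guide DNA. The mixture reveals the cost of sharing the editor.

5. Divide array editing by control editing at the same base, since efficiency varies with position. Accept an array that matches the mixture within replicate variation. If both are low, examine dose and competition.

6. Redesign only when the array alone underperforms, as the fixes are untested. Try spacer order, a terminal repeat or a 3′ ribozyme before internal elements.

7. Recheck with more guides, other cells, other Cas12j proteins or low-copy delivery, because the limited evidence covers none of these.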